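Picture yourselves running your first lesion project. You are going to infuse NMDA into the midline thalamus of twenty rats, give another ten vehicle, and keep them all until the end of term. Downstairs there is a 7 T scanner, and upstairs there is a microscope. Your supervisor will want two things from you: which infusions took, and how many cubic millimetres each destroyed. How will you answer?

Most people trace cresyl violet at low power, which finds failures too late and gives about half the volume that NeuN, a neuronal marker, shows. A T2 scan one hour after surgery tells you which infusions took. But that bright swelling averages five times the final lesion, and no fixed divisor rescues it. Different labs get different results, so scan your first animals at one and 24 hours and compare both stains blind. Then use the scan to catch failures, and give your supervisor the summed NeuN-free areas multiplied by section spacing.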